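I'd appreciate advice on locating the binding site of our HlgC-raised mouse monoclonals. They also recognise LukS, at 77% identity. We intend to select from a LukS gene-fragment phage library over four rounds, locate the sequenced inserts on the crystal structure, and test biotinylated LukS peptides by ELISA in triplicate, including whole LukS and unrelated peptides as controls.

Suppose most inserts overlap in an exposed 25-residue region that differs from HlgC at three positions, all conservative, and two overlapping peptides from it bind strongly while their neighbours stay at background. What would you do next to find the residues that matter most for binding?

Fragment selection enriches pieces that carry enough of an epitope to bind on their own, so clustered inserts and two positive peptides point to a largely linear site, probably within the peptides' overlap. Could the site be different in HlgC? A monoclonal uses the same combining site on both proteins, and an exposed region with 22 of 25 residues identical and the rest conservative is just what would explain the cross-reaction. LukS is a sound stand-in here.

Next I would make an alanine scan of the shared sequence and a few flanking residues, using one strongly binding peptide as the parent and replacing native alanines with glycine. Add stepwise truncations from each end to define the minimal epitope. Titrate each monoclonal separately against the variants in triplicate, with equal peptide loading and your existing controls. Substitutions that weaken binding roughly tenfold or more mark the key residues. Map these onto the structure: those facing outwards are likely contacts, while buried residues, glycines and prolines may act by maintaining the shape.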